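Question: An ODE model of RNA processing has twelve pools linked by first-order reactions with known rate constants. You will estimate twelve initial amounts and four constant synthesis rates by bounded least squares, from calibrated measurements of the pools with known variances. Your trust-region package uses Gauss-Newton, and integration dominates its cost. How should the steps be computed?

Model answer: Gauss-Newton normally approximates curvature, and fully minimizing a faulty approximation can exploit its faults. This probably explains why exact steps can give fewer successful starts per gradient evaluation than gradient–Newton plane steps in nonlinear biochemical fits. Evidence across labs is mixed, so for those fits one should pilot both.

That explanation requires an error in the Hessian. Here the equations are linear and their rate constants fixed, so every prediction is linear in the unknowns. The objective is therefore a convex quadratic, and the Gauss-Newton matrix is its true Hessian. Predicted and actual decreases agree to integration accuracy.

Solve the full subproblem exactly, since that gives the best real decrease available within the region.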